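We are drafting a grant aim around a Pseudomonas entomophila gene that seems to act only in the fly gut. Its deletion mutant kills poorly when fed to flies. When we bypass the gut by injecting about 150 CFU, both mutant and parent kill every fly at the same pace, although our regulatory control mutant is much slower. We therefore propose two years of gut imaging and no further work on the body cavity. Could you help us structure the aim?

Survival curves at a fully lethal dose can coincide even when one strain is impaired, probably because both still outrun the host's defenses. Your claim of gut specificity rests on such a pair of curves. The slow control establishes only that large defects show through.

Make the first milestone a more sensitive injection test. Step the parent down through about 50, 17 and 6 CFU, adjusting until it kills 90–95% of flies. No standard dose is well established across species. Inject both strains at that level and at three times it, with over 50 flies each, and confirm equal inocula by colony counts. Allow about four days, or longer if deaths continue. Analyze each dose by log-rank test against the concurrent parent, reporting survival times and the proportion left alive. Replicate with new cultures and, if possible, a complemented mutant.

Then let the aim branch. If the mutant is attenuated, even at the lower dose alone, include work on the body cavity. If it still matches the parent, your focus on the gut is much better justified.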